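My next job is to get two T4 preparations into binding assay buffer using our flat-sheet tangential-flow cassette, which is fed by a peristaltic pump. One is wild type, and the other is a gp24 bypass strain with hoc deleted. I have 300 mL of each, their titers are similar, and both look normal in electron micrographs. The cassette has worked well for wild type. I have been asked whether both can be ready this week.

A cassette still sends particles repeatedly through a pump and across a membrane. T4 missing both gp24 and Hoc can lose infectivity in hollow fibers, so I should treat it as flow-sensitive here as well. The evidence is slim and does not cover cassettes, which means I must measure it. Normal micrographs cannot tell me what will survive.

My default for the mutant is therefore Sepharose 4B under gravity in assay buffer, collecting the void peak over several runs. I will first work out whether the assay can tolerate the dilution.

If I need the cassette, I will try small portions of both strains at the real pressure, flow and pass count, with unpumped portions waiting in the same buffer. I will titer input, exchanged material, concentrate, permeate and rinse in replicate that day. Recovery is output titer times volume, divided by input titer times volume. A mutant-specific deficit that leakage, holdup and standing in buffer cannot explain would point to mechanical damage. The bulk stays cool and unpumped until repeated pilots give enough infectious phage.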